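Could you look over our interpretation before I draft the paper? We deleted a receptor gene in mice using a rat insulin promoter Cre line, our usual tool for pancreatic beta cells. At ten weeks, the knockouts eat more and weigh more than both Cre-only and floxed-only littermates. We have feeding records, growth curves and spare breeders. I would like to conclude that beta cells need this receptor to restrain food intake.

Count the cells your driver reaches first. Some insulin promoter lines also recombine in the hypothalamus, which your controls cannot reveal. Cross yours to a nuclear Cre reporter and examine pancreas and brain at ten weeks. Identify cell types with independent markers, then divide labeled cells by total cells for each type. Name every substantially labeled population in your conclusion. If hypothalamic neurons are included, the overeating could originate there, in beta cells or in both. Credit beta cells only if it persists with a driver verified to spare the brain.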